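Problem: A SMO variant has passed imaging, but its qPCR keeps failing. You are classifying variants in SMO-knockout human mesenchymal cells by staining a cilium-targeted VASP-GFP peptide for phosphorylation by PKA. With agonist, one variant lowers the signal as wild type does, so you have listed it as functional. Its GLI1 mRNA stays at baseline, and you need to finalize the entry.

SMO can suppress a ciliary PKA reporter without activating transcription, so both assays may be correct. Mouse W622A/R632A/R633A behaves this way, for reasons still unknown.

Remove the "functional" label and give reporter suppression and GLI1 induction their own columns. Rerun both assays with knockout cells, wild type and the human counterpart of mouse A635S, a change meant to make the pseudosubstrate phosphorylatable that does weaken suppression. The evidence comes from mouse fibroblasts and is mixed across laboratories, so use these controls to establish what happens in your human cells.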